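When acceptance criteria are drawn from familiar positives, the mistakes fall mostly on unfamiliar ones.

In screens of bacterial extracts for proteins binding the messenger pppGpp, selective binders can sit just under the cutoff, probably because proteins that normally bind GTP raise the background. Following up only the hits never brings those binders back.

Likewise, antibodies against the motif phosphorylated by the kinase Akt also detect partial matches. Anyone listing only perfect matches undercounts the detected sites, and may find that the band survives mutation of the sole listed site. Both rules dismiss true cases before anything else can vouch for them.

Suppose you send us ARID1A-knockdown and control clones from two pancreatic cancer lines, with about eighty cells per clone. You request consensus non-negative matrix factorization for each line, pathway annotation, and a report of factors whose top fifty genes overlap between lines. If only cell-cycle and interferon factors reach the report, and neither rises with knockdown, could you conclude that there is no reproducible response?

Gene overlap acts here as the hit cutoff or perfect motif does, admitting only responses of the expected kind. Cells that each derepress their own assortment of genes could yield a factor in both lines with little overlap. You might therefore declare the commonest response absent. Unlike a borderline hit, it may be nowhere near passing, so a gentler cutoff is insufficient.

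A factor with no enrichment and weak coexpression can be an axis of transcriptional variability, whose high-usage cells share no state. Ask us to compare the omitted factors with those from thirty gene-wise shuffles, refitted at the same rank. We look for unusually low cell-cell similarity and usage that rises with clone dispersion, including after depth matching and within the knockdown arm. Supply single-cell ATAC data so that we can seek a positive association with peak entropy. If these properties agree in both lines, report a replicated variability axis, even with different genes.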